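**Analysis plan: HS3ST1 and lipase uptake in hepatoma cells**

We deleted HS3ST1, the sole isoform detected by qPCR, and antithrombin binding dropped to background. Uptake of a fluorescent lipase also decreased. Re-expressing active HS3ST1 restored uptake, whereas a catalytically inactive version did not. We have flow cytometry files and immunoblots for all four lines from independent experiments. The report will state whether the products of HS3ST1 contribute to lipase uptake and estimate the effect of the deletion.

Knockouts that look negative by qPCR and antithrombin staining can retain other 3-O-sulfated heparan sulfate. That matters when the modification is declared absent or unnecessary. Here uptake fell and only the active enzyme restored it, and the claim concerns that enzyme's products. Leftover 3-O-sulfate would not undermine this inference, so the standard knockout and rescue analysis is sufficient.

1. Apply the same gates for live, single cells to the parental, knockout, active rescue and inactive rescue samples.

2. Take the median lipase fluorescence of each sample and subtract the median of the same line incubated without ligand. Average technical replicates, so that each independent experiment supplies one value per line.

3. Check on the immunoblots that the active and inactive proteins are expressed at similar levels. Confirm that ligand concentration, incubation time and removal of surface-bound ligand were the same for all lines.

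4. Fit the log of corrected fluorescence with cell line as a factor and experiment as a block. Inspect the residuals for unequal spread and outlying runs.

5. Test three planned contrasts: knockout against parental, active rescue against inactive rescue, and inactive rescue against knockout. Adjust the P values by the Holm method. The contrast between the two rescue lines carries the most weight, because it ties the effect to catalysis within the same edited background.

6. Convert the estimates back to ratios with 95% confidence intervals. Calculate the percentage decrease as 100 × (1 − knockout uptake / parental uptake), and plot the value from every experiment.

7. If the estimates support the observed pattern, report that heparan sulfate modified by HS3ST1 contributes to lipase uptake in these cells. Describe the uptake left in the knockout as HS3ST1-independent.

The existing data can answer the question, and the analysis will proceed without structural measurements of the heparan sulfate.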